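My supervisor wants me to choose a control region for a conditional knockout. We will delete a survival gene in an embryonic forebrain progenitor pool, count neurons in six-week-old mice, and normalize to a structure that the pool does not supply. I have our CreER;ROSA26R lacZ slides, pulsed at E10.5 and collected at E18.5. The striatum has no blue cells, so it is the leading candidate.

My denominator depends on a true absence. If unstained descendants live in the striatum and die in the knockout, normalizing to it will understate losses elsewhere.

The first suspect is recombination, because ROSA26R can mark most adult forebrain neurons, striatal ones included, given the right driver. I need to confirm that Cre acts before striatal neurons are born, try pulses on successive days, and have any leftover neomycin cassette removed from the driver.

Then comes reporter expression. ROSA26R apparently overlooks some Fgf8-CreER and Fgf17-CreER neurons even at E18.5. That evidence is qualitative and unexplained, and experience varies between labs, so I must test our own line.

I'll breed the driver separately to ROSA26R and Tau-lox-STOP-lox-mGFP-IRES-nLacZ, give both the knockout's tamoxifen schedule, and compare equivalent E18.5 sections. Only ROSA26R will show the progenitors. I'll also follow Tau animals to six weeks. If either reporter labels striatal neurons, I need another control. If neither does, I can proceed, recording that no contribution was detected under these conditions.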